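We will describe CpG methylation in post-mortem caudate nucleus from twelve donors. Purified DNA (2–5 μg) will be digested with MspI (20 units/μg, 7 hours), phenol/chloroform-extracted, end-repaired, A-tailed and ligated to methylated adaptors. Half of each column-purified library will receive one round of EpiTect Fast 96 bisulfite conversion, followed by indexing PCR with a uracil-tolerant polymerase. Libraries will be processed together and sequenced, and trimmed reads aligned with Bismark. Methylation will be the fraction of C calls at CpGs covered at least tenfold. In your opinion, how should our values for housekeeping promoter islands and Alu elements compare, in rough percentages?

Your MspI libraries should sample both classes well, since promoter islands and Alu elements are rich in CCGG sites, and the enzyme cuts regardless of methylation at the internal CpG. Housekeeping islands are normally unmethylated and Alus heavily methylated in both neurons and glia, so cell composition should barely affect the contrast.

I did consider whether one round of bisulfite conversion is enough, because unconverted cytosines read as methylated. With purified, fragmented DNA, it should give roughly 99% conversion. Even a 2% failure rate would only lift a truly 1% methylated island to about 3%, while hardly moving the Alus. If you estimate conversion from your reads, use non-CpG cytosines within unmethylated islands, since neurons carry real non-CpG methylation elsewhere.

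End repair pushes the other way by inserting an unmethylated cytosine at the filled-in MspI site. This matters where reads reach the fragment's far end, and RRBS-aware trimming removes it. Bisulfite also counts hydroxymethylcytosine, which is plentiful in brain, as methylated. Your values will therefore represent both marks together, but this will not obscure the difference between these regions.

I would expect housekeeping promoter islands at roughly 0–5%, most around 1–2%, and Alu CpGs at roughly 80–95% on average, with some lower copies near active promoters. That gap should be clear in all twelve donors with the protocol as planned.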